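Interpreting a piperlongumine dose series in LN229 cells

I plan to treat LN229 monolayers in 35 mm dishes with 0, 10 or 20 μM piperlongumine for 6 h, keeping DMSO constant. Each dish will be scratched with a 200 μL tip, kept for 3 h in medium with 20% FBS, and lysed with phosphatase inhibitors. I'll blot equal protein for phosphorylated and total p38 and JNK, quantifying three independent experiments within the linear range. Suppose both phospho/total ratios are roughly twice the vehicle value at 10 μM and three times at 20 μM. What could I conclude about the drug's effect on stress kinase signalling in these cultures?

The ratios indicate that piperlongumine increases p38 and JNK phosphorylation with dose. Scratching can itself activate both kinases, but it could only explain this pattern if injury increased with dose. Your vehicle dishes receive the same scratch, serum and timing, so that contribution is already in the baseline. Wound signalling is also strongest near the edge and soon after injury, whereas you lyse the whole dish 3 h later. Provided the three experiments agree, you can conclude that piperlongumine raises activating phosphorylation of both stress kinases in these scratched cultures, roughly twofold at 10 μM and threefold at 20 μM, independently of any change in total kinase abundance.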